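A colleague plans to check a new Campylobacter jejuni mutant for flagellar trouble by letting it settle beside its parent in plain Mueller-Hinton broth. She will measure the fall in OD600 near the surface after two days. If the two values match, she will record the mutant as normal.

Matching values would not justify that entry. The cjridA mutant has partly impaired flagella and reproducibly agglutinates less at 24 hours in Mueller-Hinton broth containing 0.002% Tween-20, yet plain broth, PBS and 48-hour readings all appear, anecdotally, to miss it. She should default to the Tween-20 broth at about 24 hours, with parent and aflagellate controls. Because her mutant may behave differently, she should also compare all three media in separate tubes at about 2, 6, 24 and 48 hours. The word "normal" should wait for that comparison.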